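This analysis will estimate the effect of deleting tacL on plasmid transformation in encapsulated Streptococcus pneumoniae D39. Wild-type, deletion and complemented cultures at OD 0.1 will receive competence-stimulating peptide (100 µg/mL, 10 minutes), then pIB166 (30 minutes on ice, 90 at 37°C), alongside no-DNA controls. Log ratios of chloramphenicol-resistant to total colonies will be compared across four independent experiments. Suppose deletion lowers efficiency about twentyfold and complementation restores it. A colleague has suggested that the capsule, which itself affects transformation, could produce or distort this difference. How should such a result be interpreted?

Your colleague is right that capsule can impede transformation, but all three strains share the D39 background, so capsule matters only if it differs between them. An accidental capsule mutation would not be reversed by restoring tacL, provided the complemented strain was made from that deletion isolate. Losing lipoteichoic acid could itself alter capsule amount or presentation, but that would be one route by which tacL acts, and the measured effect would still be real.

I would look harder at the handling. Your peptide dose is roughly a thousand times the usual 100 ng/mL, so check the units. At around 45 µM, a cationic, amphipathic peptide could stress membranes, and it also induces the fratricide machinery. Both this and the half hour on ice could be harder on a tacL mutant, whose control of the autolysin LytA is disturbed. However, general killing lowers resistant and total counts together. To create your result, it would have to remove about 95% of would-be transformants relative to other cells. With saturating peptide inducing most of the population, that much selectivity is unlikely without an obvious fall in total counts, which you can check by plating before treatment as well.

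The mutant might also form chains of a different length, changing how many cells each colony represents. That could plausibly shift the ratio a fewfold, but hardly twentyfold, and longer chains would tend to raise it.

I would interpret the result as showing that tacL deletion lowers peptide-induced plasmid transformation about twentyfold in encapsulated D39 under these conditions, with complementation tying the defect to tacL. The capsule does not undermine that conclusion. The experiment leaves open whether the defect lies in competence induction, DNA uptake or plasmid establishment, and you would need the same comparison in an unencapsulated background only to claim that it is independent of capsule.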